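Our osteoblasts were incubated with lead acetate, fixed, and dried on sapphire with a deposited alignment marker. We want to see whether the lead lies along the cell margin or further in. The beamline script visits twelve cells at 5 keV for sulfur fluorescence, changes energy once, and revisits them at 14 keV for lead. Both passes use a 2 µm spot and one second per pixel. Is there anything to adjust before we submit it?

What stands out is that every osteoblast receives a full 5 keV scan before its lead is measured. Photon for photon, that energy gives a thin sample roughly ten times the dose of one near 15 keV. Possibly for this reason, cells can shrink during it, even after fixing and drying. Lead on a retreating margin would end up inside your sulfur outline and pass for uptake. Your marker would align perfectly and reveal nothing.

**Reverse the two passes.** You still need only one energy change.

Begin by photographing all twelve cells, and use expendable neighbours to focus and choose dwell times. Keep 14 keV, which is enough for a good lead peak, and complete all twelve lead maps with the spectrum saved at each pixel. Look at the native elements in those data, because a clear outline there makes the other pass unnecessary.

Only then go down to 5 keV. Shorten the one-second dwell as much as edge clarity allows, as the outline itself can deform during acquisition. Afterwards, photograph the cells again, compare lengths and widths, and look for warping in the slow raster direction.

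For analysis, fit the spectra and register on the marker. Lay the sulfur edge over whatever zinc signal the first pass provides. If they are more than about 2 µm apart, rely on the zinc or the starting photograph, or lower the dose for remaining cells.

Your sulfur signal will also contain lead, since Pb Mα lies at 2.35 keV and S Kα at 2.31 keV. Remove it by subtracting Pb Lα scaled against a sulfur-free lead standard, but only where the maps coincide. If they don't, let phosphorus define the edge.

This contraction is a qualitative observation that other groups do not consistently find. Scanning one expendable osteoblast twice at 5 keV will help show whether your setup produces it.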